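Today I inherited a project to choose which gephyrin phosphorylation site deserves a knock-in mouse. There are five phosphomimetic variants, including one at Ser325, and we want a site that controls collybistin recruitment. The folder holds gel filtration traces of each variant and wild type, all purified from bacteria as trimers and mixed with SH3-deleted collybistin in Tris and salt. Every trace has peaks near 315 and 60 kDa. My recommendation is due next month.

I cannot rank anything yet, because wild type made no complex either. Those peaks are the two free proteins. Removing SH3 is not sufficient when gephyrin is trimeric, probably because trimers suppress the E-domain dimerization that assembly needs. Any weak binding could have been lost on the column. Before looking for a defect, I need wild type to assemble, and that takes higher oligomers or brain lipid, ideally both.

First, I will repurify every construct, saving the material around 1.2 MDa as well as the trimers. I must compare like pools, or my choice of fractions could masquerade as a mutation's effect.

Next, I will take up dried Folch fraction I in buffer with 1% dodecyl maltoside (DDM). Each pool gets collybistin with and without lipid, at roughly 17 µM per component, followed by 30 minutes on ice and a spin. The samples then go over Superose 6 in reducing Tris, pH 7.5, with 150 mM NaCl, plus 0.01% DDM wherever micelles are present.

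I will record void peak heights and use gels to work out how each protein divides among the void, free gephyrin and free collybistin fractions. Lipid moves collybistin by itself, so each protein also needs a solo run with micelles. Detergent alone should add nothing, and dimerization-deficient gephyrin should stay negative. A receptor-loop binding assay will help me recognize misfolded preparations.

Wild type goes first, since these expectations rest on little evidence. Once it assembles, the Ser325 variant should fail in both pools even with lipid, giving me a reference for the others. I will shortlist folded variants that lose assembly where matched wild type succeeds. Before we commit to a mouse, I will ask for a check in cells, because eukaryotic gephyrin and SH3-containing collybistin may act differently.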